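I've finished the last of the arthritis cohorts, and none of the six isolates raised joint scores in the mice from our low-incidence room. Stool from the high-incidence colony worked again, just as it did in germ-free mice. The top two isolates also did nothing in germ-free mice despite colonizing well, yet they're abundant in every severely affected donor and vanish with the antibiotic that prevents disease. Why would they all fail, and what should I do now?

My best bet is that your isolates need partners that both recipients lack, whereas whole stool brings its own. They could also be passengers, with the real driver uncultured, since inflammation can enrich bacteria and an antibiotic removes many at once. Less likely, you picked inactive strains of the right species. Check whether they ever established in your conventional recipients, too.

I'd now add them back to antibiotic-treated high-incidence mice, where partners may survive or regrow. That isn't guaranteed, so sequence feces to see what remains, and confirm that arthritis stays suppressed after withdrawal for your whole assay. Stop the drug, gavage single isolates or all six daily for eight days, then use your usual induction and blinded scoring. Give saline to untreated and antibiotic-only controls from that colony, with roughly eight to ten mice per group across at least three cages.

If only the pool works, do dropouts. If nothing works or suppression doesn't last, use germ-free mice to compare whole stool, the pool, an anaerobic plate sweep of that stool, and low-incidence stool with and without the six. If the sweep works but the six don't, isolate more broadly from it and test subpools. If only high-incidence stool works, compare chloroform-treated material for spore formers, a 0.22 µm filtrate for viruses or soluble factors, and stool from donors given narrower antibiotics.

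Before starting, run qPCR for segmented filamentous bacteria in both rooms. They promote arthritis in K/BxN mice and won't grow on ordinary plates. Also freeze plenty of active stool in glycerol so every round shares one positive control.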